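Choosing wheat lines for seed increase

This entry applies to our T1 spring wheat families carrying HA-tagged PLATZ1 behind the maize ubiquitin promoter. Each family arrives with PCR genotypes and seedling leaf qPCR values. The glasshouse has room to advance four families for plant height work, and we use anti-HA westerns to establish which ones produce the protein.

1. Sow spare plants and identify transgene-positive siblings, because sampling destroys the shoot.
2. At about four leaves (Waddington 3), strip the foliage and take the apex with its unelongated nodes. Stems just starting to elongate, nodes included, also serve. This choice matters most. PLATZ1 accumulates in these sites of native expression, while expanded leaves can be blank despite abundant RNA.
3. Pilot these tissues beside leaves and nontransgenic equivalents, looking near 32 kDa. The tissue evidence is limited and qualitative, so confirm it in our material. Transfected protoplasts provide a detection control but cannot justify leaf sampling, probably because their plasmid dose is so high.
4. Where RNA is present without a band, give that family's leaf protoplasts 50 µM MG132 or DMSO alone, and extract after zero, two and four hours. A band unique to MG132 suggests proteasomal degradation. The cells must be alive, since no extraction buffer recovers protein already destroyed.
5. Compare families at one stage in the successful tissue. Never reject one solely for an empty leaf lane.
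6. Test function by mutant complementation or against an untagged construct, because the tag may weaken activity.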